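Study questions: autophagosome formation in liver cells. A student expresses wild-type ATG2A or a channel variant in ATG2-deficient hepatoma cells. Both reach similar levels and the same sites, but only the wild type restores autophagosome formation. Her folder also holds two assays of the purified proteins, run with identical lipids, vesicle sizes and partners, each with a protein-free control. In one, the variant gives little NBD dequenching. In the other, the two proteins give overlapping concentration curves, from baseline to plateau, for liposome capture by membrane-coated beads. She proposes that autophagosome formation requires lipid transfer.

**1. When would this kind of rescue experiment leave the required activity uncertain, and is that so here?**

It would do so if the variant's ability to tether membranes were impaired or unknown. A protein can be expressed and targeted normally without catching a second membrane, and that defect alone would lower transfer. Here the capture curves measure tethering for the exact variant under matched conditions. They overlap below the plateau, so saturation is not concealing a weakness. Tethering is intact, and she can interpret the experiment in the ordinary way.

**2. How should she work through her data?**

First, she should quantify autophagosomes in each independent experiment and compare both constructs with the deficient cells, reporting effect sizes and uncertainty. Rescue by the wild type shows that the defect comes from loss of ATG2 function.

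Second, she should quantify the blots and images to document that the variant is present in the right amount and place.

Third, she should divide each NBD reading by the fluorescence of that sample after detergent solubilisation. She can then compare the variant's time course with those of the wild type and the protein-free control to show how much transfer is lost.

Finally, she should present the existing capture curves beside the transfer and rescue results, so that readers see which activity was lost and which was kept.

**3. What may she conclude?**

Her proposal is supported, because the variant loses transfer and rescue while keeping expression, localisation and tethering. She can write: "A variant that tethered membranes normally but transferred lipid poorly failed to restore autophagosome formation, supporting a requirement for lipid transfer by ATG2A." She needs no further tethering experiment. A warning about possible tethering defects would understate her evidence, since she has already tested that explanation under comparable conditions.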